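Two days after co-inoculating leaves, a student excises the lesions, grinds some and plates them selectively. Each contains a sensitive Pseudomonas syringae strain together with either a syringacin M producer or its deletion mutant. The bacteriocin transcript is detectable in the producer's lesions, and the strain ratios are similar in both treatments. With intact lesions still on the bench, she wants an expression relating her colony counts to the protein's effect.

Inferring that the protein is inactive would confuse expression with exposure. Let sensitive counts be N × d with the mutant and N × d × b with the producer, where N is unstressed yield, d reflects stress and b reflects bacteriocin exposure. Then log10(first count / second count) = −log10(b). While the protein stays intracellular, b remains near 1 regardless of transcription. Drying releases it, and regrowth reveals the difference. Thus, dry both sets of lesions for two days at about 33% humidity, mist, and hold for two days at 100% humidity and 25°C before counting. Evidence beyond one strain pair is lacking, so retain undried controls.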